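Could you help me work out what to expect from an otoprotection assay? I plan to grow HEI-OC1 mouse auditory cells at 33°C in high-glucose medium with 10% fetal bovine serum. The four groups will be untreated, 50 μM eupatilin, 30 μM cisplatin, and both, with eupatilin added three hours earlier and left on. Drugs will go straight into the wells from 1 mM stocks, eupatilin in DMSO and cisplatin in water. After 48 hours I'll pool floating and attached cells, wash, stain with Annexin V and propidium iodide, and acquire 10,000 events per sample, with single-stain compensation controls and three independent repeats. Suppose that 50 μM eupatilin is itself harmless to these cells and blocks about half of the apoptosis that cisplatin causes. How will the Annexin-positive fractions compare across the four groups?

Annexin V reports accessible phosphatidylserine on apoptotic or ruptured cells, whatever injured them, so the solvents need counting alongside the drugs. Reaching 30 μM cisplatin from a 1 mM stock adds 3% water. That lowers osmolality by roughly 10 mOsm/kg and should be tolerated. Reaching 50 μM eupatilin from 1 mM, however, adds 5% DMSO, ten to fifty times the usual 0.1–0.5%. This is about 0.7 M, present for 51 hours, and only in the two eupatilin groups. Such exposure arrests growth and causes substantial death in many cultured lines, and HEI-OC1 is unlikely to escape it.

DMSO also binds platinum through its sulfur atom, converting cisplatin into less cytotoxic species. At a more than 20,000-fold molar excess over two days, it could remove an appreciable part of the cisplatin activity, even though the two first meet in the well. Cisplatin might therefore add little death in the combined group even if eupatilin had no protective action at all.

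Untreated cells should have the lowest Annexin-positive fraction, and cisplatin alone should raise it clearly. The eupatilin-only group will probably also be well above baseline because of the DMSO. The combined group should be about as high as eupatilin alone or higher, and may match or exceed cisplatin alone. The exact order of the treated groups depends on the balance between solvent toxicity and cisplatin inactivation, but the supposed halving of apoptosis will not be readable from them.

A 50 mM eupatilin stock would bring DMSO down to 0.1%, which should be matched in all four groups, along with the aqueous vehicle. Adding a 5% DMSO control would reveal the damage without removing it. With the concentrated stock, eupatilin alone should resemble the vehicle control, and the combination should fall about halfway between that baseline and cisplatin alone.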